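It is easy to mistake a brain-imaging result that repeats exactly for a secure one. The denoiser ICA-AROMA starts randomly, and locking its seed merely replays one draw. Other seeds remove different components from the same scans, sometimes changing which cleaning pipeline appears best.

Simulations of cyclic peptides can mislead too. Repeats that share a protocol may all stay caught in one wrong shape, which a different protocol escapes. In each case, apparent precision comes from never disturbing an influential condition.

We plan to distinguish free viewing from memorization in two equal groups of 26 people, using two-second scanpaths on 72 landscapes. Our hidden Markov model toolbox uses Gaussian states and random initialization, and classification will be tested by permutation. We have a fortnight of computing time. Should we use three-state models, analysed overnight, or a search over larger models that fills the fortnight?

The search would leave time for just one set of fits, whose dependence on starting conditions would go unmeasured. Those fits match the single denoising run or the trapped simulation, and permuting labels never leaves them. With scanpaths this short, the seed can create or erase significance even in an average over landscapes. Whereas the peptide needs a changed protocol, new seeds suffice to expose this instability.

Take the three-state models and spend the fortnight on at least ten complete analyses, with seeds chosen in advance. For each, refit every model, cross-validate using the first principal component, and shuffle participants' labels about 2,000 times. Shuffled accuracy should be near 50%; much more suggests leakage. Present all the seeds' accuracies, chance levels and p-values together, and report the task effect as fragile if only some support it.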